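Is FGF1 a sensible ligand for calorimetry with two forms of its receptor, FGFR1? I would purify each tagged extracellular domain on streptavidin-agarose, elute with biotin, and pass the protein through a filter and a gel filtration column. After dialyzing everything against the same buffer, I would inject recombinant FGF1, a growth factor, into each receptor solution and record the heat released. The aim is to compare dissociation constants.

**Best answer:** Yes. FGF1 causes trouble when it is added to receptor still held on streptavidin-agarose. It binds strongly to those beads, so a denaturing eluate contains both bead-bound and receptor-bound ligand and overstates receptor binding.

Your resin is gone before any FGF1 arrives. The two proteins meet in solution, so sticking to beads cannot contribute to the heat you record. Purify the receptors as planned, subtract the usual heat of dilution, and fit each titration to obtain its dissociation constant. Go ahead with FGF1.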